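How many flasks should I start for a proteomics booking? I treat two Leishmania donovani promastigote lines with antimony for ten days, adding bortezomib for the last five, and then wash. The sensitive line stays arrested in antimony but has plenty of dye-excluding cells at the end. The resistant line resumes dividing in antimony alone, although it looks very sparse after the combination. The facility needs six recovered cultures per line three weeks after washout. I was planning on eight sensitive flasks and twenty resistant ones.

Dye exclusion shows that a membrane is intact, and an arrested cell can keep its membrane without ever dividing again. Meanwhile, a few competent cells can refill a flask that looks empty. Your spare flasks may therefore be going to the wrong line.

Pilot this exact schedule in both lines, with antimony-only controls. Inspect independent washed cultures weekly, and confirm growth by passage. For each line, estimate p as the fraction regrown at three weeks, with a binomial interval. Then choose the smallest n for which P[Binomial(n, p) ≥ 6] reaches the confidence you need.

If there is no time for a pilot, provisionally assume 20–25% recovery for the sensitive line and about 90% for the resistant one. At p = 0.25, you need 35 flasks for 90% confidence, and at p = 0.20 you need 45. At p = 0.9, eight suffice. Starting 6/p flasks works only slightly more than half the time.

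Those planning rates rest on thin evidence and apply only to promastigotes on this regimen, so recalculate with lower values before booking.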